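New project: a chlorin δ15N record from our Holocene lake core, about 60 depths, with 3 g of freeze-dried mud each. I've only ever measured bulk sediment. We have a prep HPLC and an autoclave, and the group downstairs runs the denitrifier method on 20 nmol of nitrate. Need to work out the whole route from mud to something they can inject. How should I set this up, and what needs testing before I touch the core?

I'd extract the pigments, purify them by HPLC, and oxidize them to nitrate with UV followed by strongly alkaline persulfate. Aim for 100 nmol N per depth, about 22 µg of pheophytin a, to allow repeats and dilute the blank.

Sonicate the mud three times in cold acetone under dim light, then clean up the extract on a small silica column. Separate on C18 with a methanol and acetone gradient, watching 665 nm. Avoid acetonitrile and ammonium buffers, which add nitrogen. Collect the same compound throughout, probably pheophytin a or pyropheophytin a. If those are scarce, pool the chlorins consistently, accepting a more mixed signal.

Dry each fraction in a combusted quartz tube, redissolve in a little dichloromethane, cap, and bleach under 254 nm UV for about six hours. Dry to a thin film, removing all solvent because it consumes oxidant. As a starting point, add 0.5 mL of fresh 0.05 M recrystallized potassium persulfate in 0.5 M NaOH, wet the whole film, and autoclave for an hour at 121 °C with PTFE-lined caps. Keep the base that strong, since persulfate consumes hydroxide and too little probably leaves pigment incompletely oxidized. Ask downstairs what pH and concentration they want, adjust with HCl, measure the nitrate, and freeze.

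Before touching the core, test the oxidation on a chlorin standard you've measured by EA-IRMS, aiming for at least 90% yield and agreement within 0.5‰. Next, run full procedural blanks, including HPLC eluent, aiming below 5% of sample nitrogen. Have the denitrifier group check nitrate standards in your digest matrix too.

Finally, process spare mud in triplicate, both organic-rich and lean, to learn whether 3 g is enough. This reagent may make UV unnecessary, but that's uncertain for natural extracts, so keep the step unless splits with and without it agree in yield and δ15N. More nitrate than the pigment absorbance predicts suggests coeluting nitrogen and calls for a second separation on silica. Always collect whole peaks, since isotopes vary across them. Once that works, run the depths in random order, with blanks and a standard in every batch, and keep half of each extract frozen if you can spare it.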